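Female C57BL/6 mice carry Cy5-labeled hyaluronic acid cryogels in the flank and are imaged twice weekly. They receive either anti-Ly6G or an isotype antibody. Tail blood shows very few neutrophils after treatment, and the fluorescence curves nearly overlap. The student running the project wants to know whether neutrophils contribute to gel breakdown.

Three links connect the antibody to the image: blood cells enter the gel, those cells make oxidant, and oxidant frees labeled fragments. Overlapping curves would exclude neutrophils if each link were proportional. However, continual recruitment lets scarce cells accumulate, and a few may supply enough oxidant. The question thus remains open, and answering it requires breaking the second link.

Implant gp91phox-deficient females, which lack the phagocyte oxidative burst, alongside normal females of the same background. Divide fluorescence by its early baseline, and record any plateau and the time to 50%. This defect can nearly halt breakdown even where antibody did little.

Check the first link by dividing treated by control explant counts, early and near the control half-life, using intracellular Ly6G staining. Next, interrupt recruitment by irradiation and stem cell transplantation, sampling gels while stable and as they begin fading. Oxidized alginate, which hydrolyzes, should fade equally with or without irradiation.

Blocked degradation in mutants and renewed degradation upon neutrophil return support a key neutrophil role, although both manipulations also affect macrophages.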